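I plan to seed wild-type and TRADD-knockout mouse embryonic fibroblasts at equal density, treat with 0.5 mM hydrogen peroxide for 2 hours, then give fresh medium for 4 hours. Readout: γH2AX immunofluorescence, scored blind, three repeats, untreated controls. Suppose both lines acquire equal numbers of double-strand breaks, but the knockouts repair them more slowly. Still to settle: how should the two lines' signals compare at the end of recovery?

Hydrogen peroxide is not a selective DNA-breaking agent. At 0.5 mM it also oxidises proteins and lipids, which raises the question of whether a difference between the lines could simply reflect general injury. However, γH2AX is a phosphorylation placed by the DNA damage kinases, mainly around breaks and stalled forks, and is not a measure of oxidised protein. Both lines receive the same dose at the same density, and here they are taken to start with equal breaks and to differ in repair rate. To erase or reverse the expected difference, oxidation would have to selectively prolong the signal in wild-type cells or suppress it in the knockouts, and nothing suggests either. The prediction therefore follows from the repair rates.

At the end of the 2-hour treatment, both lines should show a strong and broadly similar rise over their untreated controls. Once the peroxide is removed, foci will disappear as breaks are rejoined and H2AX is dephosphorylated or exchanged. Much double-strand break repair takes place within the first few hours, so 4 hours is a reasonable point at which to see a slower line lagging behind.

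The wild-type signal should by then have fallen substantially towards baseline, although it need not have reached it. The knockouts will still carry more unrepaired breaks, so they should show more foci per nucleus and a larger fraction of positive cells. The size of the gap depends on how much slower their repair is.

For the comparison, use identical imaging settings, subtract each line's untreated baseline, and treat the three repeats as the replicates. Where foci are too dense to count, use total nuclear intensity.

**At the end of recovery, γH2AX should be higher in the TRADD knockouts than in the wild type.**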